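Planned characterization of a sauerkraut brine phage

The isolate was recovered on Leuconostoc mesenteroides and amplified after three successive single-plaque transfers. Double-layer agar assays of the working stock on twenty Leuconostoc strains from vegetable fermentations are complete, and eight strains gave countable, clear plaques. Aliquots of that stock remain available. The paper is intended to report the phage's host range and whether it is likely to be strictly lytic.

The customary analysis would treat three transfers as proof of purity and credit all eight hosts to one phage. However, an unrelated companion can survive those transfers and add hosts, and a lytic companion could hide lysogeny. Our conclusions will therefore depend on these checks.

1. An assayed aliquot will be sequenced and assembled de novo. All well-covered contigs will be reviewed for additional genomes, assembly errors and mixed bases.

2. Capsids and entire tails will be measured on many intact virions in electron micrographs, with size groups kept separate.

3. Given two genomes and tails differing well beyond measurement scatter, we will assign particles provisionally by matching the tail length ratio to the tape measure gene length ratio.

4. Plaques from all eight hosts, whose identities we will confirm, will undergo genome-specific PCR beside uninfected lawn controls.

We will try to resolve any mixture on different hosts, then verify and reassay its members. Host range and lifestyle will be assessed for an individual phage only when genome, particles and plaques agree. Otherwise, results will be attributed to the stock.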